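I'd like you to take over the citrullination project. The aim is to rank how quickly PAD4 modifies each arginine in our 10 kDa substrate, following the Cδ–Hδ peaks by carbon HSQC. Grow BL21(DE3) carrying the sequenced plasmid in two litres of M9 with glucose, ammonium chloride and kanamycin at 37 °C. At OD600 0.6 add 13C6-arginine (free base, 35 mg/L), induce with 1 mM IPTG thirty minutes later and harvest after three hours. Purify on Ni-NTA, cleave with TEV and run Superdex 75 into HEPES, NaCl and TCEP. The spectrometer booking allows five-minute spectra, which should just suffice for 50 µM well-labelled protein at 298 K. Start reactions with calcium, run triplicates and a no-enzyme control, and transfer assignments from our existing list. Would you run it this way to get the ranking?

A ranking from five-minute spectra depends on each arginine giving a measurable peak, and the sensitivity estimate leaves no margin. The protein could be pure, correctly cleaved and stable without enzyme, yet carry too little carbon-13. Neither gel filtration nor a concentration measurement would reveal that.

The arginine supply therefore needs a budget. As a rough estimate, each OD unit of new growth uses 20 mg of arginine per litre for protein, so three and a half hours could consume 20 to 40 mg/L. Further arginine is lost to polyamine synthesis. The planned 35 mg/L could run out while the substrate is still accumulating. BL21(DE3) also makes its own arginine, and external arginine cannot be assumed to suppress this completely. Growth and expression would continue normally on unlabelled material. Dilution would affect every site equally, so it would not bias the order directly, but halving enrichment would require four times the acquisition time to recover the same signal-to-noise ratio. Fast sites would then be difficult to distinguish.

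Peak overlap is another concern, because arginine Cδ–Hδ signals cluster tightly and citrulline appears nearby. The existing assignments are reassuring if they resolve individual sites under similar conditions, and any crowding would be obvious in the first spectrum. Scrambling matters less, since ammonium and glucose discourage arginine breakdown as a nutrient. HEPES avoids calcium phosphate precipitation, TCEP protects the catalytic cysteine of PAD4, and carbon-bound protons avoid solvent exchange losses.

Weak labelling is the main risk, although its size is uncertain because the demand estimate is rough and labs report mixed results on incorporation at doses like this. There is enough doubt to justify two changes. Raise the labelled arginine to roughly 150 to 200 mg/L, and confirm high incorporation by mass spectrometry on a small trial expression before growing two litres, expecting six extra daltons per labelled arginine. With enrichment confirmed, the remaining plan is reasonably likely to give a usable ranking of the resolved sites.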